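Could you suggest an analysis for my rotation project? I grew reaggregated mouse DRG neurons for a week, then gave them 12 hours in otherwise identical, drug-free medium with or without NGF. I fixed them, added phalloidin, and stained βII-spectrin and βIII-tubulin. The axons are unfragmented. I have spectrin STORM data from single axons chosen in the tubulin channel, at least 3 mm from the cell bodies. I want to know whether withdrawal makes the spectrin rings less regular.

Calculate one autocorrelation amplitude per axon and compare the fed and deprived groups. The usual periodicity analysis answers your question.

That score can mislead when living axons receive 10 µM jasplakinolide, which preserves order in most regions while emptying some stretches of spectrin. Coverage then needs its own measurement. Your cultures were drug-free, and the phalloidin went on after fixation. Twelve hours of NGF withdrawal alone disorders spectrin without reducing its coverage, and your axons have not reached the fragmentation stage, when gaps can appear for other reasons. You can therefore proceed as follows.

1. Apply the same inclusion limits to both groups. Keep unbundled axons under 700 nm in diameter, and omit the last 40 µm before the tip. Your distal position is suitable, since proximal regions can appear weakly periodic even in healthy cultures.

2. Code the filenames so that you cannot tell the treatments apart. Trace each axon, project its localizations onto the long axis, and count them in 10 nm bins.

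3. Divide each profile into adjacent 1,900 nm segments, each spanning about ten repeats. Autocorrelate every segment and average the curves belonging to the same axon.

4. Take the peak near 190 nm minus the trough near 95 nm as that axon's amplitude. Larger values mean more regular rings.

5. Confirm that the NGF-fed axons show a clear peak near 190 nm. This establishes that your staining, resolution and sampling zone can reveal the pattern.

6. Plot the amplitudes by condition and estimate the difference with a confidence interval. Account for which culture each axon came from, because axons sharing a preparation are not independent replicates.

If the deprived axons have lower amplitudes, report that NGF withdrawal reduced the regularity of their spectrin rings.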